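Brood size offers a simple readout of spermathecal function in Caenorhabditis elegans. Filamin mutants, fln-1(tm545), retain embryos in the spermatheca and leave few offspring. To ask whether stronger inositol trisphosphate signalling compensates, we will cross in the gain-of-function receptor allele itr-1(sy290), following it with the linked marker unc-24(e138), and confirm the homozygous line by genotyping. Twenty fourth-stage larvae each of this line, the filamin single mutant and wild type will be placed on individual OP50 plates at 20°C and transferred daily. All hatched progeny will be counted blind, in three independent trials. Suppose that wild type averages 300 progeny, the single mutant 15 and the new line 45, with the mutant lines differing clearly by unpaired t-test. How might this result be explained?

I notice first that the new line differs from the filamin mutant at two known loci, itr-1 and unc-24, so I should ask whether the marker could produce the gain. To do so, unc-24(e138) would have to triple the output of an animal whose spermatheca fails to expel embryos. It affects a stomatin-like protein that acts mainly in neurons and locomotion, and I see no good route from that to better spermathecal emptying. If an uncoordinated marker affects fertility, I would expect a modest reduction, which would make the rescue look smaller. A fln-1 unc-24 control would settle the point, but I consider the marker an unlikely explanation.

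I also wonder whether the extra progeny reflect better exit from the spermatheca specifically. The receptor also acts in sheath contraction and ovulation, and a count of hatched progeny combines those steps with embryo survival. That limits how precisely I can locate the effect, but it does not undermine the rescue. Since retention is the known bottleneck, improved transit is the most economical reading, and watching ovulations would confirm it.

The mechanism fits as well. Oocyte entry stretches the spermatheca, and IP3-dependent calcium release drives the actomyosin contraction that expels the embryo. Filamin supports both the actin organisation and the normal calcium response. A sensitised receptor could strengthen contraction enough to move some embryos through, while leaving the structural defect in place.

I would therefore explain the result as partial suppression of the filamin defect by enhanced IP3 receptor signalling, probably through improved calcium-driven contraction. Brood size triples, but reaches only 15% of wild type, recovering 30 of the 285 missing progeny. Stronger signalling thus compensates for a small part of filamin's function, whether the receptor acts downstream of filamin or in parallel with it.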